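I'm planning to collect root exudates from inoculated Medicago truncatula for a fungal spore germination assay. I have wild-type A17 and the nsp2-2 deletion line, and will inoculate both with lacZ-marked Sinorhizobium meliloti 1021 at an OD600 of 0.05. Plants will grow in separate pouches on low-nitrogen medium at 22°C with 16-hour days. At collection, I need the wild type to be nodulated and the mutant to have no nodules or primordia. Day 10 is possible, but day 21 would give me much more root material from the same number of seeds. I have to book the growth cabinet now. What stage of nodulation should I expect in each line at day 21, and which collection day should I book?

Begin with the bacteria landing on the roots. On low nitrogen, your inoculum should be ample, and A17 should respond to Nod factors with curled root hairs, infection threads and cortical divisions within several days. By day 10 I would expect young, mostly white nodules. By day 21 the older ones should be elongating and turning pink, although strain 1021 is a mediocre nitrogen fixer with A17, so some may stay pale.

In the mutant, the same signal is perceived and calcium spiking still occurs. The next step needs NSP2, a transcriptional regulator that switches on infection and nodule development. Could eleven extra days let the signal leak through? With a weak allele that would be a real concern, but nsp2-2 is a deletion expected to abolish function. Waiting should give you larger roots, perhaps with deformed hairs, but no primordia.

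Bacteria will still multiply on the mutant's surface, so blue staining there would not mean infection. Emerging lateral roots can also resemble primordia, but they become pointed and have a central vascular strand. Separate pouches prevent the lines from sharing exudates or tangling together.

Then consider the nitrogen. The mutant will receive none from fixation and may be smaller and yellower by three weeks, but it should remain alive and exuding in a watered pouch. What reaches your spores may reflect that hunger, as well as NSP2's role in strigolactone production. The latter applies on either date, so an early harvest would not make nodulation the only difference between the lines.

Book day 21, expecting established nodules on A17 and neither nodules nor primordia on nsp2-2. After collecting the exudates, stain and inspect a sample of roots from each line, and weigh the roots so that you can normalize the exudate doses. I am very confident about the mutant staying bare, and somewhat less sure how pink the wild-type nodules will be.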